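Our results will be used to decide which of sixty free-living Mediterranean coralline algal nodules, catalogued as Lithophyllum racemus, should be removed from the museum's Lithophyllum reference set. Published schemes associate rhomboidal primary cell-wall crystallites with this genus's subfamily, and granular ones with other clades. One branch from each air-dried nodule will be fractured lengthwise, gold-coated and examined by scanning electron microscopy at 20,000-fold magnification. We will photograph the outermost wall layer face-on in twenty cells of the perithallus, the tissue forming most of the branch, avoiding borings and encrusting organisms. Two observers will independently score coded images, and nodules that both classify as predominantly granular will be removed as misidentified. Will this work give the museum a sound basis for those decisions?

Coded images, two observers and twenty cells per nodule should keep scoring noise low, although agreement only tells us that a wall looks granular, without telling us why. Gold coating can add a grain of its own, but a thin coat has features around ten nanometers across, which should not disguise rhombs measuring a few hundred. Neither issue seems likely to drive the decisions.

Alteration is harder to dismiss. These walls contain high-magnesium calcite, which is relatively soluble, and corners dissolve first, so rhombs in older tissue could become rounded grains. Avoiding borings does not exclude that. Orientation matters as well, because elongated crystals seen end-on can resemble granules, and a fracture may expose the ends of the secondary layer instead of the primary one. Twenty cells from one branch share much the same history and preparation, so they could all mislead us together.

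Even with perfect preservation, we would be assuming that true Lithophyllum racemus never has predominantly granular primary walls. An association at subfamily level does not establish that for every species, tissue and habitat, particularly as crystal shape also depends on wall chemistry and growth conditions. Our design contains no independently identified specimen to test the assumption. If, for illustration, six of the sixty nodules were misidentified and all looked granular, while a fifth of the other fifty-four did too, we would remove about seventeen, eleven of them wrongly. If granular walls are normal in this species, we could remove nearly the whole set with both observers in perfect agreement.

As it stands, the work would not give the museum a sound basis for removal. We can be confident of that gap, even though we cannot say how often genuine specimens look granular. We should first apply the identical imaging procedure to several DNA-confirmed nodules of this species and its likely lookalikes. If the character separates them, it can flag suspect specimens, with each removal resting on a confirming DNA barcode.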